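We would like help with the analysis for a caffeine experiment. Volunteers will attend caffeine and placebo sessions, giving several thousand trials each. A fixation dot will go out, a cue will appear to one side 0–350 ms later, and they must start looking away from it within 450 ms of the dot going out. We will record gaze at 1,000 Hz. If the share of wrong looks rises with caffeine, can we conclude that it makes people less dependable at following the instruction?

That rise could come from earlier responding alone. In urgent human tasks, gaze shifts starting roughly 100 ms after the cue are mostly captured by it, and accuracy then climbs to a plateau. Findings aren't uniform across labs, so trace this in your volunteers.

For every trial, including quick guesses, take movement onset minus cue onset. Score first movements within 45° of the goal as correct and within 45° of the cue as errors, listing others separately. Plot correct / (correct + errors) against this time in 40 ms sliding windows per person and condition.

If accuracy dips or climbs, fit the maximum of two sigmoids, one descending from 0.5 and one ascending. Compare dip depth, time to 75% correct and plateau height, bootstrapping trials for confidence intervals. Count lapses only on each condition's own plateau. Should either curve still be rising at its end, try a longer deadline and sample past 300 ms first.

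"What actually causes the errors on the plateau?" the scientist asks. "Would the plan change if we knew?"

"They could be failures to apply the instruction, or the cue could be capturing gaze late. That is unsettled, but either way you need to separate them from the effect of responding early. Compare the curves, and report any difference there as a change in plateau accuracy."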